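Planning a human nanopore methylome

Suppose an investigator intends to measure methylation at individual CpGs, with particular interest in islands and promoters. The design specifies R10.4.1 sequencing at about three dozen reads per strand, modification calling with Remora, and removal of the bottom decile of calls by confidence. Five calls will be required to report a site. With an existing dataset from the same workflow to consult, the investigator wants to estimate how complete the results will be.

Mean coverage gives too optimistic an answer, because the discarded calls are unevenly distributed. Islands, promoters and GC-rich regions lose more than their share of sites while the average remains ample. Under this design, roughly a tenth of island sites may fall below the minimum. That figure has little evidence behind it, so the existing dataset should supply the working estimate.

First, fix the confidence threshold genome-wide and record total and passing calls at each site, handling strands as in the final analysis. Second, calculate for each genomic context:

Fraction lost to filtering = (sites with at least five total calls but fewer than five passing calls) / (sites with at least five total calls).

Report sites with fewer than five total calls separately. Third, flag surviving sites whose discarded fraction exceeds the genome-wide fraction.

Where few targets are lost or flagged, proceed and state the loss. Where many are, choose Rockfish, a computationally costly caller that keeps every call, provided the experiment does not require 5mC to be distinguished from 5hmC.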